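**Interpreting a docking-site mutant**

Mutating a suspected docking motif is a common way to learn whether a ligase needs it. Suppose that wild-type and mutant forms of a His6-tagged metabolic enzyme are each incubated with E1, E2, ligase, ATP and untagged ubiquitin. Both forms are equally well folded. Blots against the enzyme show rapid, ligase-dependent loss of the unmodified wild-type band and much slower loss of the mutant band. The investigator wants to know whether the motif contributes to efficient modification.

A weak reaction needs retesting when the ubiquitin bears His6, because that tag can hinder one substrate and leave another unaffected. Here the His6 is on the enzyme, in both its forms, and the ubiquitin is untagged. The ordinary reading therefore applies. Express each time point as 1 − U(t)/U(0), where U is the unsaturated, unmodified band, and compare the initial ligase-dependent slopes. A reproducibly lower slope for the mutant supports the conclusion that the motif promotes modification in vitro. No additional ubiquitin control is needed.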